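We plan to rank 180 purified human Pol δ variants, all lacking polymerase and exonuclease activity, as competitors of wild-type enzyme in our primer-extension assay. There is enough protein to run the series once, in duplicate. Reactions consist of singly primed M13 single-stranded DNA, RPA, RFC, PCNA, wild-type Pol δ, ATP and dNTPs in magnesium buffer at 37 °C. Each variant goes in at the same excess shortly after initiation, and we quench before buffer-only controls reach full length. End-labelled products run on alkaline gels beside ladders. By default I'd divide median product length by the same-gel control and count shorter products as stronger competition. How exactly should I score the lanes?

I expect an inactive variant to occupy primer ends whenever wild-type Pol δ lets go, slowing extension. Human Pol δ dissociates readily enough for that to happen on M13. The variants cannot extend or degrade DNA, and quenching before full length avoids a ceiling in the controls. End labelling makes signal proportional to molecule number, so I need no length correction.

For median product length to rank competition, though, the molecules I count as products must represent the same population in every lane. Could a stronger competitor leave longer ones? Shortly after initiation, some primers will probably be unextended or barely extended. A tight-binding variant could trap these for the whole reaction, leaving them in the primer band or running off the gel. But would the chains already under way escape the same fate? Each time wild type lets go, it exposes a primer end much like the one on a late starter. With the variant in excess, a protein that traps unextended primers efficiently should also capture growing chains after few rounds of synthesis. Wild type released from one template meets the same competition at the next. Tighter binding should therefore leave the visible products shorter too, while a weak variant lets them approach the control.

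Could a variant lengthen products by some other route? It cannot add nucleotides, and the template is already single-stranded, with no helicase or fork for it to assist. Whether it pushes wild type off, takes its place after dissociation or ties up PCNA, the result is less extension, and all of these count as competition for this ranking.

I'll keep the default. I will subtract background, find the position that halves each lane's extended-product signal, convert it to length with the ladder and divide by the same-gel control median. After averaging duplicates, the lowest ratios rank as the strongest competitors, with differences inside duplicate scatter treated as ties.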